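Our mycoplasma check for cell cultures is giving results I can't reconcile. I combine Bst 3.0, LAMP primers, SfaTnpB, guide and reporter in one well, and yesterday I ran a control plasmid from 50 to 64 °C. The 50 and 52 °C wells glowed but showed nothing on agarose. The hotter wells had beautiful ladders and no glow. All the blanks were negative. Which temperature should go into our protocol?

Probably one you haven't tried yet, around 46–48 °C. Your glowing wells make sense, because an activated nuclease turns over many reporters and can reveal product that agarose cannot. The hot wells make DNA but lose cleavage. With signal only at its cold edge, your gradient has not bracketed the optimum.

Shift it to 42–54 °C, spaced every two degrees, using about 1,000 copies and a blank per temperature. Go by blank-subtracted fluorescence and skip the gel. Performance below 46 °C is uncertain, so those wells are exploratory.

Also spike primers, polymerase or both into cleavage reactions containing equal amounts of heat-inactivated amplicon. If signal falls relative to an unspiked reaction, try primers at a third and the other LAMP reagents, including polymerase, at 70% of present levels. Use 250 nM each of nuclease and reporter with 750 nM guide.

Repeat the cool gradient down to a few copies per microlitre. Adopt whichever temperature reliably catches the lowest input by 40 minutes with negative blanks, once culture extracts and related non-target bacteria give results agreeing with qPCR.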